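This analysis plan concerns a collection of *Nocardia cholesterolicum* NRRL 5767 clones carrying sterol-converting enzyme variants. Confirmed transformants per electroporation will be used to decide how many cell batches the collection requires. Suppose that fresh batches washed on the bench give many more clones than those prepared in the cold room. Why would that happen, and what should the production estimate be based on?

This strain does yield many more transformants after room-temperature washes than after ice-cold preparation, and the cause is unresolved. It clumps less in practice, but that explanation is untested. Temperature might instead affect the envelope, altering DNA uptake or pulse survival, and without a matched comparison other preparation differences may contribute. We will therefore attribute no mechanism to the counts. Production will use fresh cells washed at room temperature, and we will calculate batches as clones required divided by confirmed transformants per batch, initially allowing for tens per electroporation.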